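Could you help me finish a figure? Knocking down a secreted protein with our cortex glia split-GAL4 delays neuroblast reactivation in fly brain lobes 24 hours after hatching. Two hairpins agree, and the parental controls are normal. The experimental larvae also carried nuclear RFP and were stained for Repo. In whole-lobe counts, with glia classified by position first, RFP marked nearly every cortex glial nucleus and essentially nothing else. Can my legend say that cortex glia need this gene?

A phenotype can be assigned only as precisely as the driver's expression is known in the tissue and at the age tested. Trouble arises when the line's name substitutes for that knowledge. For instance, the nominally subperineurial moody-GAL4 also labels many neuropil glia in day-old larval brains, and every hairpin crossed to it inherits the same ambiguity.

Your RFP counts already answer that question. They come from the experimental lobes themselves, so age, diet, temperature and region all match, and they show expression confined to cortex glia. You can use the straightforward interpretation without further mapping or a GAL80 cross.

For the figure, plot reactivation per larva for both hairpins beside the parental controls, and run your usual comparisons. Add a representative RFP and Repo image with the counts you already have. Then state in the legend that the gene is required in cortex glia for timely neuroblast reactivation in the brain lobes, as assayed 24 hours after hatching.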